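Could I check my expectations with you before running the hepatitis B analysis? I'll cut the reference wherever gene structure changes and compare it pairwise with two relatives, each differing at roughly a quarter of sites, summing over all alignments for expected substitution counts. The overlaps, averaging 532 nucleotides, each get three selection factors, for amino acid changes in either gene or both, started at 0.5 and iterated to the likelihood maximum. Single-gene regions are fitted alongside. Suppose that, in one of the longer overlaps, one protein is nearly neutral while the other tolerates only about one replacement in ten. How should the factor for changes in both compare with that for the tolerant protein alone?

I'd start with what each factor measures. A substitution that changes only the nearly neutral protein should survive at close to the neutral rate, giving a factor near 1. One that changes both proteins must also get past the constrained protein, which accepts about one replacement in ten. If the two constraints act roughly independently, the joint factor is their product, about 0.1.

Could the overlap be too short to show that difference? With frames offset by one base, roughly half of possible substitutions change both proteins, and about a quarter change each alone. Even 532 nucleotides therefore give the equivalent of about 265 sites in the joint class and 130 in each single class. A quarter of sites differing in a constrained genome suggests, roughly, 0.5 neutral substitutions per site or more. I'd then expect about 65 substitutions affecting only the tolerant protein and 13 affecting both, against about 130 if the joint class were equally free. Counting noise on 13 is around 30%. Repeated hits and alignment uncertainty might widen the uncertainty in the ratio to twofold, but that is far short of hiding a tenfold gap, and a longer overlap does better.

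I also wonder about the neutral baseline, since very few changes in an overlap are silent in both frames. However, the single-gene regions fitted alongside supply synonymous changes to anchor it, and any remaining error would scale both factors together, leaving their ratio largely intact.

So I'd expect the factor for changes in both proteins to be about a tenth of that for the tolerant protein alone, roughly 0.1 against nearly 1, and similar to the factor for the constrained protein alone.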